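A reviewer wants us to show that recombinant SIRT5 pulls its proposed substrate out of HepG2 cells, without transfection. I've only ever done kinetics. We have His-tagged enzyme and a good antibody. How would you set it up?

I'd immobilize His-SIRT5 on magnetic cobalt or nickel beads, incubate it with HepG2 lysate and blot for the endogenous substrate. These conditions are a good start:

- Give half the dishes 10 mM nicotinamide for 24 hours before harvest, and half vehicle. The substrate may otherwise be deacylated already and bind poorly despite a strong input, which inhibitor added at lysis can't fix. Not every substrate needs this, so compare both pull-downs against their own inputs.
- Allow about one 10 cm dish per sample, aiming for 1 mg of protein. Lyse for 30 minutes on ice in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5% NP-40, 10 mM imidazole and protease inhibitors. Leave out EDTA and DTT, which damage the resin, and NAD+, which allows turnover.
- Spin at 16,000 g for 15 minutes, preclear on empty beads for 30 minutes and save some input.
- Load 10 to 20 µg of SIRT5 onto about 25 µl of bead slurry, rinse, and rotate with lysate for two hours at 4°C.
- Wash three or four times, quickly and cold, with 0.1% NP-40 and 20 mM imidazole in the same buffer.
- Elute in 30 µl with 300 mM imidazole and load it all beside 1% and 5% input. Stain with Ponceau to confirm the bait is there before blotting.

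Run empty beads and an unrelated His-tagged protein as negatives with both lysates, since metal resins bind plenty of mammalian proteins. Include SIRT5 without lysate too, especially if the substrate runs near 30 to 35 kDa, where so much bait can give a false band. Success is clear enrichment over the controls in three independent lysates, and recovering around 1% of input is normal.

If the signal is weak and the substrate is mitochondrial, start from crude mitochondria. Check that treatment raised its acylation by immunoprecipitating it with nicotinamide present and probing for succinyl, malonyl and glutaryl lysine. If it didn't, lysate from SIRT5 knockout cells can help, though I'd show unmodified HepG2 alongside for the reviewer. The inactive H158Y mutant is worth trying as a trap. If the substrate sticks to empty beads, raise the wash imidazole to 40 mM or couple SIRT5 to NHS-activated beads in an amine-free buffer.

Your kinetics reagents offer a nice extra control. Competition by a succinylated peptide, but not its unmodified counterpart, would support binding at the active site.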